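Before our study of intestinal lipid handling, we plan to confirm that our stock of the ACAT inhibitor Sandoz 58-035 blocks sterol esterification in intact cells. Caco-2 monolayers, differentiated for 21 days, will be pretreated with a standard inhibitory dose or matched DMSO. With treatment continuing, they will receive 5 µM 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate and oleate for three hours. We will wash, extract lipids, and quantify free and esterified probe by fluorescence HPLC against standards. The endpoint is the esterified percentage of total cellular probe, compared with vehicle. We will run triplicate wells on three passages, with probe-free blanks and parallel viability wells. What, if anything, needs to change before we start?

Your endpoint depends on vehicle cells making measurable ester in three hours, mostly through ACAT. Differentiated Caco-2 cells have that activity, 22-NBD-cholesterol is an ACAT substrate despite its modified side chain, and oleate supplies the acyl chain.

The amounts look comfortable. Half a millilitre of 5 µM probe contains 2.5 nmol. If the cells take up just 2% and esterify 5% of that, you have 2.5 pmol of ester, which fluorescence HPLC should measure with room to see a large fall. Uptake of this relatively polar probe should begin within minutes, leaving most of the incubation for esterification.

Could another route make ester despite the inhibitor? Bile salt-stimulated carboxyl ester lipase can run backwards, and you are supplying taurocholate and fatty acid. However, you are adding no pancreatic enzyme, and near neutral pH any small endogenous contribution should be outpaced by ACAT using activated acyl-CoA. Spontaneous esterification over three hours should be negligible.

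The micelles could also soak up some of the lipophilic inhibitor. But 5 mM taurocholate provides only a modest micellar phase, the cells are preloaded, and dosing continues throughout, so I would expect a standard dose to remain effective. Because inhibition starts before the probe arrives, there is no existing fluorescent ester pool that must decay before you see the effect.

The probe does not traffic exactly like cholesterol, which matters for your later study but little for testing this stock. Its brightness in lipid droplets could mislead an imaging assay, whereas extraction and separation against standards remove that problem. Expressing ester as a percentage largely corrects for differences in uptake, and residual surface probe should dilute both arms similarly. Your blanks and viability wells already cover background fluorescence and toxicity.

Nothing needs to change, so I would run it as written, treating the three passages as your independent replicates. On the first passage, confirm that the vehicle ester peak is far enough above the blank to reveal a tenfold drop. I am fairly confident that an active stock will markedly lower the esterified percentage, though it need not reach zero.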